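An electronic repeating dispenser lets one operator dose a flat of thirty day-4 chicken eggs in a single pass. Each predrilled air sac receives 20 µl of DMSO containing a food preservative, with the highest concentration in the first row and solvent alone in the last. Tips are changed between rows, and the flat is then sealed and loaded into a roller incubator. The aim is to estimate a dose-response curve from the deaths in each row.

Start with what each embryo experiences. It floats uppermost on the yolk, so in a flat it lies beneath the air sac, where the solvent lands. This probably explains reports that minutes upright increase mortality.

Let N eggs be injected at intervals of a seconds, with sealing and transfer taking another S seconds. Egg i then stands dosed for

t(i) = (N − i) × a + S.

With N = 30, a = 10 and S = 180, the first waits nearly eight minutes and the last waits three. Deaths can therefore reflect both dose and waiting, which here rise together.

Shuffling treatments breaks that association but leaves every egg waiting. Faster dispensing still leaves S. Only setting N = 1 removes the first term while shrinking S to the seconds needed for one seal.

The procedure follows directly. With molten paraffin ready and treatments interleaved, dispense into one egg, seal it and lay it horizontally before starting another. Keep it horizontal throughout subsequent incubation.

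How steeply risk rises with t is unestablished, so it cannot simply be subtracted afterwards. Check the routine by comparing survival in solvent-only and uninjected pilot eggs.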